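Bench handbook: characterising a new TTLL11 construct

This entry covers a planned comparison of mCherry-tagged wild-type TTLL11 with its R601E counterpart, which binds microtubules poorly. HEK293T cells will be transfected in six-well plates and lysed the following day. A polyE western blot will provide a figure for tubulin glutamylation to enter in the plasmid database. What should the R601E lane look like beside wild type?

Score only the bands that you have identified with α- and β-tubulin antibodies. Expect their polyE staining to be markedly weaker with R601E, while an unidentified band between them persists.

1. Add wells for empty vector, E441G and I594W. The first two show background, and the third provides a reference for defective binding.
2. Check that enzyme levels are similar, so that poor expression cannot pass for poor activity.
3. Use a 10%, pH 9 resolving gel made from 40% acrylamide, 0.54% bis stock. You need enough separation to draw three boxes.
4. Match the polyE image to both tubulin stains. Counting down from α can lead you to call the persistent band β.
5. Verify that α and β both fade with I594W, although they need not disappear. If that lane resembles wild type, revisit the band assignments and enzyme levels.
6. Measure each band separately, since pooling them could make R601E appear active on tubulin. Enter the normalised α and β values in the database, leaving the middle band out.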